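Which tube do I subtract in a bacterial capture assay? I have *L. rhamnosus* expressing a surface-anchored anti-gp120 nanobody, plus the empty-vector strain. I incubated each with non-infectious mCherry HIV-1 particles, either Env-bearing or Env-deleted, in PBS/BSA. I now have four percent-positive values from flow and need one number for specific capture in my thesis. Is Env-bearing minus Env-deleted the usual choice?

Env-deleted particles can be stickier on lactobacilli than particles that carry Env. They retain glycoproteins from the producer cells, and these probably bind bacterial lectins whether or not BSA is present. Your proposed subtraction can therefore remove real signal.

Rerun your four tubes in PBS, 2% BSA and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL), alongside four without this competing sugar. Use p24-matched stocks and 3 × 10⁷ washed cells per tube. After 4–5 hours at 4°C, wash and fix in 4% formaldehyde.

The sugar should bring Env-deleted binding down to around a fifth on both strains and leave Env-bearing binding to the nanobody strain about the same. It hasn't been tested widely, so confirm both effects, and titrate it if background lingers.

Your thesis number is the nanobody strain minus the empty-vector strain, using Env-bearing particles. Take both from the sugar tubes, because the empty-vector value can creep up, and show all four readings. Skip the sugar if your nanobody recognizes mannose on gp120 or you want natural adhesion counted.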